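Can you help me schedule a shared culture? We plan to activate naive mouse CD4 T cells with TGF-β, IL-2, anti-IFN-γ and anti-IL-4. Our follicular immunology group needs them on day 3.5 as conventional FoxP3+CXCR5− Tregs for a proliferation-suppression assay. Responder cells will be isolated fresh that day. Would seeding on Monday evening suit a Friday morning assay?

Responders deteriorating while they wait would be the common worry, but you are preparing them fresh. Your medium does push firmly towards one fate, which causes trouble when the product must also carry a trait that the push represses.

For CXCR5+FoxP3+ cells, added IL-2 would do just that by suppressing CXCR5. Those are best made in 3.5 days with TGF-β and the two blockers alone, without the IL-6, IL-21 or anti-IL-2 that would erode FoxP3.

You want CXCR5-negative Tregs, though, so there is no second trait to protect. Added IL-2 favours exactly the cells you need. Keep it in, seed on Monday evening, and harvest on Friday morning. Do your normal FoxP3 check, wash and count the cells, and plate them with the responders.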